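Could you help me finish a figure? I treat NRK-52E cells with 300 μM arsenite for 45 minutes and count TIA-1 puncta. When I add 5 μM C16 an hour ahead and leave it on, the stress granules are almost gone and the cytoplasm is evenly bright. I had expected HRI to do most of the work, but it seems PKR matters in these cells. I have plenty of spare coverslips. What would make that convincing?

The evenly bright cytoplasm after an hour of 5 μM C16 catches my attention, because some of that TIA-1 may have come from the nucleus. C16 shares with actinomycin D the ability to relocate TIA-1 and HuR, and it can remove granules without lowering eIF2α phosphorylation. The arriving proteins are thought to keep mRNA released from polysomes soluble. Your result therefore does not yet implicate PKR.

1. Most importantly, stain HuR after vehicle, C16, arsenite, and C16 plus arsenite. Divide each cell's mean nuclear intensity by its mean cytoplasmic intensity. A value below the corresponding vehicle control shows relocation.
2. Rescore granules with endogenous YB-1, since your TIA-1 background shifts. Don't overexpress YB-1, which suppresses assembly. Use total granule area × (mean granule intensity − surrounding cytoplasmic intensity).
3. Try several doses and lead times, and plot that signal against the HuR ratio. Look for PKR inhibition without HuR movement. Lower doses may or may not provide it, so prepare a PKR knockdown too.
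4. Blot for phosphorylated and total eIF2α. If phosphorylation holds while granules disappear, the block is downstream or parallel.
5. Switch the trigger to 2.5 μg/ml puromycin plus 10 μM VER-155008. Then remove C16 while keeping that stress on. Expect granules and nuclear HuR to recover together in roughly an hour.
6. To test whether the nucleus is needed, give 1 μM cytochalasin D for one hour and spin inverted coverslips at 8,000 × g for 25 minutes at 34°C. Wash, rest the cells for an hour, then apply drug and stress. Compare enucleated cells with intact neighbors. Include actinomycin D (5 μg/ml, 90 to 180 minutes), which should suppress granules only in intact cells.

Word the legend cautiously. The evidence is correlative and limited to one line, nuclear dependence is established only for actinomycin D, and C16 might also change phosphorylation of RNA-binding proteins.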